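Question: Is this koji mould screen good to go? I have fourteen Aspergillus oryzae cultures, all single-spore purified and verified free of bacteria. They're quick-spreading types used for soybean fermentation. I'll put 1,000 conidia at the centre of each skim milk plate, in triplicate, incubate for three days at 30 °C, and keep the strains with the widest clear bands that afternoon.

Best answer: People will warn you about proteolytic bacteria in the stocks, but your purity checks cover that. Look instead at how the band gets its width: one process adds to the outside while another eats away the inside. In any such measurement, a narrow band can mean either slow gain or fast loss.

Your protease does the adding, and the advancing mould hides the inner part. You could end up selecting slow growers and throwing out excellent secretors. Moving the reading forward may not rescue things, since enzyme takes time to accumulate.

Add a week in the fridge before choosing. On day three, draw round the colonies, bag the plates and move them all to 4 °C for seven days. Growth essentially ceases, but the enzyme keeps digesting, so clearing can appear outside the colony. Include a known producer and a blank plate, and check that nothing grows past your pen lines. Then shortlist on day ten by halo width, which is half of the gap between clearing and colony diameters.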